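A hasty reader might take two walking-stability slopes, fitted over the same interval, as directly comparable. Yet the curves, which track how similar strides drift apart, level off at different times for vertical force and for foot-pressure position. One interval can include the first curve's plateau while catching only part of the second's rise.

Chemists meet a related problem when ranking light-driven catalysts. A solvent rich in DMSO dissolves oily iridium complexes, but illuminated deazaflavin reacts with it and breaks down sooner, looking weaker than it would in water. In each case, a uniform choice fits the candidates unequally.

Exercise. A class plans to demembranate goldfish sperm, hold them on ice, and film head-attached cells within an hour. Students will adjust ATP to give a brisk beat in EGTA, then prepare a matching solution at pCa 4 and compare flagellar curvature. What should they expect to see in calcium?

Solution. A setting is being tuned on one condition and handed to another, whose usable range may lie elsewhere. ATP corresponds to the fitting interval or the solvent, and the calcium sample to the candidate that had no say in the choice. Students may therefore find few beating cells to trace, and wrongly blame calcium alone.

The direction of the risk comes from zebrafish. There, raising ATP accelerates beating but reactivates fewer sperm, and 150–200 µM can eliminate beating at pCa 4. Nobody knows why, and goldfish may differ, so the class must check.

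Although each walking signal can have its own window, ATP should stay matched because it affects the beat itself. Test 50, 100, 150 and 200 µM, plus the intended concentration, in both solutions. Include 50 µM ADP to make frequencies more uniform. Count beating cells, and give both groups the level at which most beat steadily in calcium.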